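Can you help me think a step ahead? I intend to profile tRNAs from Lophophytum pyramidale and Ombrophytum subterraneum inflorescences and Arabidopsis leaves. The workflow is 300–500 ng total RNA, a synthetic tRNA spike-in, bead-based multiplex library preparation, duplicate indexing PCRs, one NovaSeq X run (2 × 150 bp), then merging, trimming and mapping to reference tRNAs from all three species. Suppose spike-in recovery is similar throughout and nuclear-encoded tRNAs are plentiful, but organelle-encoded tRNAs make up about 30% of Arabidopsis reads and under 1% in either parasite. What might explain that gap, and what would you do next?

The gap most likely reflects a real scarcity of organelle-encoded tRNAs in the parasites, through gene loss and low plastid activity. I would next split the reads into plastid and mitochondrial origins and compare them with each organelle's gene content.

Arabidopsis leaves are packed with actively translating chloroplasts, which should supply most of that 30%. Both parasites are nonphotosynthetic Balanophoraceae, a family with drastically reduced plastid genomes that retain few or no tRNA genes. Their mitochondria may also rely heavily on imported, nuclear-encoded tRNAs. Similar spike-in recovery and plentiful nuclear tRNAs argue against a general library failure.

Index hopping on the shared run cannot explain the gap. It typically affects roughly 2% of reads or fewer, and moving Arabidopsis reads into the parasite libraries would narrow the difference.

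After checking which retained genes give mature, CCA-tailed transcripts, I would add Arabidopsis roots or another nongreen tissue to see how much of the gap comes simply from lacking chloroplasts. Then I would list the codons that each organelle can no longer read with its own tRNAs, and test for import by looking for the corresponding nuclear-encoded tRNAs in purified, RNase-treated organelles. Examining the targeting of their aminoacyl-tRNA synthetases would show whether the charging enzymes have followed them.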